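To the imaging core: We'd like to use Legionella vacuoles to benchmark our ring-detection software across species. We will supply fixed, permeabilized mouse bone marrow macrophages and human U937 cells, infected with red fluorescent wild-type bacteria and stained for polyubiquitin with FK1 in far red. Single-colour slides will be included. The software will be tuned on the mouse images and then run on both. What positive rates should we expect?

Bleed-through from the bacteria is easily ruled out with your single-colour slides. We would think more about carrying a detection rule from one background to another. Software, like the eye, finds an edge by how far it rises above nearby fluctuations, so an unchanged object can drop below threshold in a brighter, more mottled field.

Your mouse cells will offer an easy field, with little cytosolic staining. But FK1 does bind cytosolic polyubiquitin, and if your U937 cells are rich in it, their rate will come out too low. You might blame the algorithm, or human cell biology, for rings that the images never revealed.

Our best expectation is about 65–80% in the mouse cells and 55% to over 70% in U937. Whether cytosol masks U937 vacuoles differs between labs, for unknown reasons, so that second figure needs confirming locally.

Please send intact cells first, with a dotA infection of each type as a negative. We'll use one unsaturated setting throughout and calculate contrast as rim mean minus adjacent cytosol mean, divided by the cytosol's standard deviation. This is a practical guide with no validated cutoff. If wild type clearly exceeds dotA in both, use those images. If bright cytosol buries it, prepare postnuclear supernatants from both types, spin them onto coated coverslips, and stain there with a membrane marker alongside FK1. We'll then set the threshold from the dotA vacuoles.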